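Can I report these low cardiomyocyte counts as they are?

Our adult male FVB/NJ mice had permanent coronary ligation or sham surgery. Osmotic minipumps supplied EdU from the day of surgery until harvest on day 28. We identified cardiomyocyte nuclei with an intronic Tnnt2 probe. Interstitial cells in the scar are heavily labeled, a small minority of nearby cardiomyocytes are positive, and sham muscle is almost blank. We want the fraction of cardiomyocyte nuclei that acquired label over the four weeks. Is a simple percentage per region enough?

**Accepted answer:** Yes, the ordinary percentage answers your question.

Low counts deserve suspicion when EdU was given as a few early injections. Each injection labels for only a short time, and cardiomyocyte DNA synthesis in this model seems to be greatest around days 12–15. First-week pulses can therefore fall short of the peak by tenfold or more. Your pumps supplied EdU through day 28, covering that period with ample room for uncertainty about its dates. You have no need to repeat the experiment with later dosing.

Proceed with the standard analysis:

1. Sample every heart alike, for example with five sections spaced 500 µm apart from the ligature toward the apex.

2. Define infarct, border and remote regions before viewing the EdU channel. Include the islands of surviving muscle within the scar.

3. Within each region, divide the number of nuclei positive for both EdU and Tnnt2 by the total number of Tnnt2-positive nuclei, then multiply by 100.

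4. Record the raw counts too. For k positives, the relative counting error is near 1/√k, so 25 positives give about 20% and 100 give about 10%. Score more sections if you need better precision.

5. Plot one point per mouse for each region and compare the ligated group with the shams. Your labeled interstitial cells show that EdU reached the tissue, and the nearly blank sham muscle indicates low background.

6. Call the outcome cumulative EdU incorporation among cardiomyocyte nuclei present on day 28. It may exceed values from four-day injection schedules, and it does not reveal when the synthesis occurred. It also does not count new cells, because cardiomyocytes can copy their DNA without dividing.

A small labeled minority is a reasonable result for an adult heart, and you can report it as measured.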